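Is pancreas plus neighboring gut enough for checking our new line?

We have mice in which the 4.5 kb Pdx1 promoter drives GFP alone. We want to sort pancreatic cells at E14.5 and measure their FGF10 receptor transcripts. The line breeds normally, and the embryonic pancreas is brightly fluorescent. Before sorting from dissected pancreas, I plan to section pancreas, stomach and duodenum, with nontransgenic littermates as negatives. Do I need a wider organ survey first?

Co-stain your planned sections for GFP and PDX1, and if they agree, start sorting, with gates set on nontransgenic pancreas. A wider survey matters when the cargo maintains progenitors. Pdx1-driven FGF10, for instance, apparently preserves early lung cells with weak promoter activity, so every lobe needs examining. Your construct makes only GFP, which supplies no such signal, and measuring the FGF10 receptor doesn't change that. Since you dissect the pancreas before sorting, any fluorescence in distant organs won't enter your sample. Your plan is sufficient.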